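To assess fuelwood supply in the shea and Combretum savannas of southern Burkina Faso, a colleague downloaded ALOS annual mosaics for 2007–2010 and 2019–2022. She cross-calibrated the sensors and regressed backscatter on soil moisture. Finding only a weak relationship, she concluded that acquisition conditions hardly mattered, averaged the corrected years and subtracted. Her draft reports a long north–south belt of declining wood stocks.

Moisture regression is the natural first move, but a weak fit cannot exclude path artefacts, since provider adjustments may obscure the relationship. Her belt could be one bad pass, merely diluted by averaging.

She should compute yearly percentage change for all sixteen early–late pairs and divide each map by days between overpasses. Across sliding windows covering several paths, she should flag pieces whose quartiles or wooded fraction above the pooled median lie outside the 10th–90th percentiles. After masking areas flagged in most windows, she should rebuild both composites, weighting years by surviving pairs, and see whether the belt remains.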